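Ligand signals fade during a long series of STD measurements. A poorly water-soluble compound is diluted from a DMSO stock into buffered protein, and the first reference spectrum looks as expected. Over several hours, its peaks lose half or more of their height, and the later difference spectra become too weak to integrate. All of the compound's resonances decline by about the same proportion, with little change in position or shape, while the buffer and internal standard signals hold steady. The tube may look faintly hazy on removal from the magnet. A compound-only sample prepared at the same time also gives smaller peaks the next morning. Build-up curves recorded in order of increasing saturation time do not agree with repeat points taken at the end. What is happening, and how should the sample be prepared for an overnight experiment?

The compound is most likely precipitating. Dilution from DMSO creates a supersaturated solution that slowly forms particles invisible to solution NMR, so all its peaks shrink together. The compound-only sample clears the protein of blame, and steady standards rule out the instrument. Adsorption to the tube may contribute, but haze favors precipitation, while degradation would usually give new peaks.

Measure the lasting solubility first. Prepare compound at 25, 50, 100 and 200 µM in the final buffer, and integrate against the standard immediately and after 24 hours at the measurement temperature. Work comfortably below the highest stable concentration, with about 20-fold excess over protein and more scans.

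Add the stock to buffer with rapid mixing, using 2 to 5% final DMSO-d6 if the protein tolerates it. Let it stand for a few hours, centrifuge, and add protein to the supernatant. Run a compound-only STD too, because aggregates can mimic binding. If too little stays dissolved, try a pH that ionizes the compound, lower salt, or competition against a soluble reporter ligand.

Interleave on- and off-resonance scans, cycle through the saturation times in short blocks, and bracket the run with proton spectra, looking for agreement within about 5 to 10%. Repeat the existing build-up curves, since even individual references cannot correct for the changing ligand-to-protein ratio.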